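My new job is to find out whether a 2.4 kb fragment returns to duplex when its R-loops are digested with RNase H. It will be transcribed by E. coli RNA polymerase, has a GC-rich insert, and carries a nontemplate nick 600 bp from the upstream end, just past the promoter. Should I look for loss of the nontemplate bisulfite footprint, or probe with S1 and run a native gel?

The strand being pushed aside will have a loose end. A strand with that freedom can settle into a structure of its own, and then taking away whatever displaced it needn't bring it back. Its old partner is left bare.

Here the RNA does the displacing, and the template would be left bare. Bisulfite reports unpaired cytosines, so a folded nontemplate flap could lose its footprint just as a reannealed one would. I might score gapped molecules as restored.

With phage polymerase, the flap at a nick often pairs with itself, probably through hairpins, and RNase H increases S1 cleavage by uncovering the template. I can only suspect that with the bacterial enzyme, but S1 can test it, so I'll use S1.

I'll choose a dose that barely cuts nicked, untranscribed DNA. Then I'll give nicked and unnicked fragments, transcribed and untranscribed, neither enzyme, each alone, or both at once. Gaps should give a sharp 600 bp band ending at the nick and a downstream smear somewhat below 1.8 kb, strong only with nick, transcription and both enzymes. I'll confirm RNA removal separately, by loss of the S9.6 supershift.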